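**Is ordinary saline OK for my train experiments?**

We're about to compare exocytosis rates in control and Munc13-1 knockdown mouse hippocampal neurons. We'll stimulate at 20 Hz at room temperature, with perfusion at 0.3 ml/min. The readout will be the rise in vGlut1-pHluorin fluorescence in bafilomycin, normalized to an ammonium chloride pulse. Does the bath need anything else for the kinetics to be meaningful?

**Best answer:** First identify what produces your signal. When it is FM4-64 leaving boutons during fast trains, perfusion may remove the dye too slowly, and a scavenger such as Captisol can speed the decay. Experience differs from lab to lab, so dye users should check FM4-64 and FM2-10 with and without it. Your signal comes from a vesicle protein that brightens when fusion exposes it to neutral pH. There is no released dye to clear. Keep your planned solutions and compare the normalized rising phases as usual.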